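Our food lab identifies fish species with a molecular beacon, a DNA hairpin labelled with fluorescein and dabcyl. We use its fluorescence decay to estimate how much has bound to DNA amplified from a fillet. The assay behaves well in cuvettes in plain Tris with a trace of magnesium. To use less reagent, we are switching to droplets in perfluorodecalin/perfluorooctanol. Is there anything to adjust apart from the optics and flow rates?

Yes, bring both beacon and sample solutions to 150 mM NaCl. Salt-poor droplets in that oil can give a distorted hairpin decay, which would bias your bound fraction, and a cuvette salt series may reveal nothing. Higher salt should remove the distortion. Because the exact level is known for only one probe, test yours before running fillets. Measure free and fully bound beacon in droplets and cuvettes with identical buffer, and compare lifetimes and amplitudes. Add salt to both until they coincide. If they never do, try a better-passivating surfactant and retest.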